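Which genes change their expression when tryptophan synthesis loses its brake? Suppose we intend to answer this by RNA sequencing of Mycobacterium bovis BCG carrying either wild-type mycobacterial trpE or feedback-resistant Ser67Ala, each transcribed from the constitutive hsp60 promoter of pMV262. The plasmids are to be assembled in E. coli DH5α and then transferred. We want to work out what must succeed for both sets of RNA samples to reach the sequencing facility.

Most people would begin by picking enough DH5α colonies to find each plasmid. Consider, however, where a correct colony comes from. Its expected number is roughly

N = L × T × S,

where L counts correctly ligated molecules, T is the fraction entering cells, and S is the fraction of those giving colonies with the construct intact.

L belongs to the ligation, whereas T and S depend on the host. In DH5α, wild-type trpE clones in pMV262 but Ser67Ala consistently fails. With N effectively zero, there is no variant plasmid to transfer and no RNA comparison. Yet Ser67Ala ligations electroporated directly into BCG give correct clones. L therefore exceeds zero, and the thing to change is the host.

The size of T × S in BCG remains uncertain, so waste no cells. Electroporate the desalted ligation, recover without antibiotic, and plate everything on 7H11 with 25 µg/mL kanamycin for three weeks at 37°C.

Empty vector also confers resistance, and the chromosome also carries trpE. Verification thus requires PCR across vector-insert junctions, followed by digestion and sequencing. Send only wild type through DH5α, and collect RNA once both BCG strains are confirmed.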